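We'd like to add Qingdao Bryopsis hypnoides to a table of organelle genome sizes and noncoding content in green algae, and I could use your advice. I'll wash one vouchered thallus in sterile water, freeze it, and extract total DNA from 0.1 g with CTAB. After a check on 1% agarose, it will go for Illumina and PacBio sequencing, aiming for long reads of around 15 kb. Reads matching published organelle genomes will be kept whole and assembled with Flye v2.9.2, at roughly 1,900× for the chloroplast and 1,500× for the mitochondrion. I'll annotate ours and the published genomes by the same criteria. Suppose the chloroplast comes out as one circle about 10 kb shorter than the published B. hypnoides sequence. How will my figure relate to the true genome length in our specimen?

A Bryopsis thallus is essentially one giant cell, so handling and a freshwater wash can cause it to leak cytoplasm. That loses some chloroplasts, but does not shorten the genome in those remaining. Freezing halts nuclease activity, and CTAB extraction then releases DNA that shears at scattered positions. Overlapping fragments from many copies still represent the whole sequence. Losing 10 kb would require the same segment to disappear from nearly every copy, which is implausible.

Read selection could miss sequence absent from the references, but reads are kept whole, so 15 kb reads anchored on either side should cover a divergent 10 kb stretch. Flye could also collapse a repeat or make a false join. That chiefly requires repeats longer than the reads, and Bryopsis plastomes lack the usual large inverted repeat. At roughly 1,900×, such an error would show as a step in coverage or a stack of clipped alignments when reads are mapped back.

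The assembled figure should therefore closely match the specimen's true chloroplast genome length and can go in the table with its voucher. The 10 kb gap most likely reflects a difference between specimens or an error in the earlier sequence.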